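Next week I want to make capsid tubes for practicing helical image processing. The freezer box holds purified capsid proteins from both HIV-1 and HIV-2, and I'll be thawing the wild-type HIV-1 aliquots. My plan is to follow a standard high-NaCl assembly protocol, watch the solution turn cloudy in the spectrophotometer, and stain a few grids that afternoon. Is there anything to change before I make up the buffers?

Matching the recipe to the virus comes first, and here they match. My protein is from HIV-1, and NaCl is an established way to assemble it into tubes.

I would plan differently for the other aliquots in that box. Wild-type HIV-2 capsid protein from the GL-AN isolate assembles little or not at all in NaCl, even with inositol hexakisphosphate (IP6), whereas about 1 M glutamate with IP6 gets it started within minutes. A borrowed HIV-1 protocol can therefore make a sound HIV-2 preparation look dead. Results on that differ between labs, so with HIV-2 I would compare glutamate against 1 M and 3 M NaCl and examine the products by electron microscopy.

None of this gives me a reason to alter a protocol that I'm using on the very protein it was developed for. The grids I already planned will tell me whether the cloudiness comes from tubes or aggregates. I'll make the usual NaCl buffer and go ahead.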